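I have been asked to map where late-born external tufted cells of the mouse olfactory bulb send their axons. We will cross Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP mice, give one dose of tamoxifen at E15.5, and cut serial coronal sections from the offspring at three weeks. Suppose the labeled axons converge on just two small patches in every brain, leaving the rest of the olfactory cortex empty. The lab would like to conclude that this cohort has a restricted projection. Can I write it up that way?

Empty cortex is informative only if the reporter would show axons that went there, so I should think about when this one fails. It labels main bulb mitral cells faintly and barely shows their axons. After tamoxifen at E10.5 or E11.5, that makes a mixed population appear to project almost entirely along the accessory pathway, in every animal. For one of those inductions I would repeat the tracing with ROSA26-TRE-mGFP before believing any gap in the map.

Our injection is at E15.5, however. Mitral cell tagging belongs to the earlier days, and the cohort we are after consists of external tufted cells, which this reporter labels brightly. With these drivers at E15.5, the tdTomato and mGFP reporters show the same two small targets. Breeding in another line would take months and leave the answer unchanged.

The job therefore needs only ordinary care. First, I will time the matings closely, count noon on the day of the plug as E0.5, and give every dam the same dose by weight. Second, I will look through each bulb and record the layer and shape of the labeled neurons, so that the source of the projection is documented. Third, I will collect an unbroken series of sections through the olfactory cortex and image them with fixed settings, since a small target is easily lost between widely spaced sections. Fourth, I will follow the red axons out of the bulb and use the sypGFP puncta to help distinguish terminal fields from passing fibers. Finally, I will outline those fields on an atlas and compare their positions across litters.

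If the axons converge on two patches, I will take the pattern at face value and report that the E15.5 cohort has two small targets. I am setting up the cross as planned.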